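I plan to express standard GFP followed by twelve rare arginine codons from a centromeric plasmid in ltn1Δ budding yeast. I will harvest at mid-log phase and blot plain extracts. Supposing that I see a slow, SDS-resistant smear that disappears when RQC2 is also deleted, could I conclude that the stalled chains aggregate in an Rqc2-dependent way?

GFP stalling reporters do raise the question of whether the protein has been altered to disable one process, since such edits can disable others. The S94A mutation in the regulator YAP, intended to cut off one binding partner, also weakens association with a second.

The corresponding trouble here requires stripping GFP of lysines to evade the ubiquitin ligase Ltn1. That version accumulates poorly, possibly through misfolding, and hides aggregation in plain extracts, which is why work in wild-type cells calls for a lysine-free Protein A ZZ domain stalled by a ribozyme.

Your strain lacks Ltn1, however, and your GFP keeps its lysines. Ordinary reporters suffice in that background. Run the blot as planned, including the stacking gel, and read a slow smear lost on deleting RQC2 as Rqc2-dependent aggregation.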